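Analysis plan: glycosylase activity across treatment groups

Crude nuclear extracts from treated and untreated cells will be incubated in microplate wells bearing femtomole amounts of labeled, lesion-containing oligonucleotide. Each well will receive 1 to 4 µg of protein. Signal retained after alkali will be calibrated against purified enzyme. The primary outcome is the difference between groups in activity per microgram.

Only plates with competitor DNA in all samples and standards will be analyzed, starting from 1 µg/ml herring sperm DNA. Without it, apparent activity is expected to be weak and to decline above roughly 0.5 µg of extract, probably because other proteins cover the substrate. Dividing by protein cannot correct this, and purified standards cannot reveal it.

Because that threshold is uncertain, each group will have a dilution series. Comparisons will use loads where calibrated activity is proportional to protein. Declining activity per microgram will prompt competitor titration and a repeat assay.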